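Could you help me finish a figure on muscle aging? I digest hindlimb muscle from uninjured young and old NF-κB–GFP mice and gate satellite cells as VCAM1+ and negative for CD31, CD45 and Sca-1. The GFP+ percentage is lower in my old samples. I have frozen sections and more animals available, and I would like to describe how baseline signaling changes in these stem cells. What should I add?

Measure endogenous pathway activity first, and base the figure's conclusion on it. Stain your sections for phospho-p65 alongside Pax7, and assay NF-κB target transcripts such as Il6 in freshly sorted cells. Match digestion times, because isolation itself activates satellite cells.

In blood stem cells, the reporter-positive percentage can drop with age even as signaling increases. Low chronic activity may be invisible, while strongly activated cells may differentiate and escape the gate. That evidence is limited to one reporter line, and you will need to check whether it applies to muscle.

Next, culture cells from each age with and without an activator such as TNF. Weak GFP induction in old cells would point toward silencing or impaired signaling.

Then examine fate. Score GFP separately in committed progeny, and compare self-renewal of sorted GFP+ and GFP− satellite cells at both ages.

If endogenous activity rises, induction holds and old positive cells renew especially poorly, report increased signaling with possible loss of activated cells. Proving that loss takes lineage tracing. Report reduced signaling only if the endogenous measures also drop.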